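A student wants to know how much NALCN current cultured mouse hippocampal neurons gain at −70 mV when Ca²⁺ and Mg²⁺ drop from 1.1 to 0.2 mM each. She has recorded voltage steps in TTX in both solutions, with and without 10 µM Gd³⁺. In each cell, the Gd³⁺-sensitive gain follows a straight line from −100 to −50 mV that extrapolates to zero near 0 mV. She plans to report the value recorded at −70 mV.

These data arise as the sum of everything that low divalents recruit and Gd³⁺ blocks: D(V) = Δg × (V − E) + I_out(V), where Δg is the added NALCN conductance and E is about 0 mV.

In neocortical neurons, a voltage-dependent outward term, I_out, can mask NALCN near rest, forcing a rough extrapolation from −100 mV. That term would bend D(V) and pull its reversal well below 0 mV.

Her line is straight and points to 0 mV, so I_out is negligible. Hence ΔI_NALCN(−70) = D(−70), and she should report her direct measurement as planned.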